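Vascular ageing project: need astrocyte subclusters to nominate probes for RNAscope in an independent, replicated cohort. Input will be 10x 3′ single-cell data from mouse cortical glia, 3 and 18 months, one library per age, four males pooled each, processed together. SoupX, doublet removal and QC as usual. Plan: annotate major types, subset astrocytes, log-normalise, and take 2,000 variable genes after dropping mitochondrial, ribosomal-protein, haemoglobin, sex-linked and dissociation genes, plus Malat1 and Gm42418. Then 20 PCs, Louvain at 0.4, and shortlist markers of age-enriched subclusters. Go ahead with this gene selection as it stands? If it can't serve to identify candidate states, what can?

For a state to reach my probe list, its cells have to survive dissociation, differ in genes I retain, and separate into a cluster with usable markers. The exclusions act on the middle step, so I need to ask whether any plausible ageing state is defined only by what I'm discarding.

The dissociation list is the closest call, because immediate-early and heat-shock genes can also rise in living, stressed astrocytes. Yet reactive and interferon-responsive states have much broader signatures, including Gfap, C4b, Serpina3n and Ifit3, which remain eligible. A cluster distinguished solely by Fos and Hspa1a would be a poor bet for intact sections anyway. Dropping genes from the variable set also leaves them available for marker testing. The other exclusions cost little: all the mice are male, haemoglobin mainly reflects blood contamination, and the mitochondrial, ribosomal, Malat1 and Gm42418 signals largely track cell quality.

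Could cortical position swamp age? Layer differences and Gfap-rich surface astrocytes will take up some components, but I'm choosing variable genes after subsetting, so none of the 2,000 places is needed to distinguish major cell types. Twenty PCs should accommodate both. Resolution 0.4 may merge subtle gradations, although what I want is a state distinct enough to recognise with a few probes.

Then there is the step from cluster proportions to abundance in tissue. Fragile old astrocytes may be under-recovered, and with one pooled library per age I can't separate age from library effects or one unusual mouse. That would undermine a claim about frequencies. It also threatens the shortlist, because a few genes elevated in one library could pull its astrocytes into just the sort of age-enriched cluster I'm selecting. Can I recognise such genes beforehand? A library artefact should appear in microglia and oligodendrocytes as well, whereas an astrocyte-specific state should not. So before subsetting I'll compare the libraries within each major type and flag genes moving the same way in all of them by more than about twofold. Ageing can act broadly too, so a coherent programme will stay, while scattered, unrelated genes will leave the variable set.

Cmss1 and Cdk8 will join Malat1 and Gm42418 on the list regardless. Nothing in this design predicts those names. They turned up in experiments on mouse glia, where they sometimes rise library-wide even after ambient RNA correction. The evidence is observational and my libraries may be unaffected, but omitting them from PCA costs little. I'll cluster on that amended selection and treat the excluded genes as suspect when choosing probes.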